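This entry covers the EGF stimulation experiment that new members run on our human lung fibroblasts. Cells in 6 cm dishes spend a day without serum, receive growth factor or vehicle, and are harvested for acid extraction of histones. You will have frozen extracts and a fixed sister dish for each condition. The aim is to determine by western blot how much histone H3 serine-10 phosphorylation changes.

Each band reflects only the phosphorylated tails that an antibody can bind. In starved fibroblasts, EGF detectably raises phosphorylation on tails dimethylated at lysine 9, which many H3S10ph antibodies overlook.

1. Make anti-H3K9me2S10ph your main probe, with conventional H3S10ph and total H3 in parallel. The conventional blot alone can miss the entire increase.
2. Spot 0.5 and 1 µg of unmodified, K9me2, S10ph and dual-mark peptides on nitrocellulose. Require the main probe to bind only its target. Phosphatase controls cannot reveal interference from methylation.
3. Compare cell cycle profiles in the sister dishes, since mitosis also raises the dual mark.
4. Begin with 750 pM EGF for 30 minutes, because the signal fades afterward.
5. Block in BSA and titrate loading for each antibody, as their linear ranges differ.
6. Divide by total H3 to correct loading, then by the mean normalized vehicle value. Report the marks separately, because different antibodies' intensities are not comparable.
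7. Confirm the pattern in your own cell stock with both probes, since other laboratories do not uniformly find it.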